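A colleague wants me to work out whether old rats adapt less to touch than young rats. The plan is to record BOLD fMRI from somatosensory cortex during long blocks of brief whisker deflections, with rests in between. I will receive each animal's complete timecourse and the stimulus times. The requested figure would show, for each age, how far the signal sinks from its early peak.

A quick plot labelled "adaptation" could credit age with an adaptation change that is smaller than it looks, or absent. In a linear model of long blocks, each event's undershoot drags down later responses, so weaker undershoots leave a higher plateau behind a similar peak. With rats and passive stimulation, that is something I should anticipate and check.

I will calculate percent change from the pre-block baseline and choose three windows on the curve pooled across ages: the early peak, the late plateau and the offset after stimulation stops. Each age difference gets a confidence interval. If offsets differ, I will try comparing plateaus among animals matched on offset.

With similar peaks, a plateau gap among animals with similar offsets would make adaptation my leading explanation for at least part of it. What would turn me toward undershoot is a gap that narrows on matching and is also predicted by summing undershoot differences from isolated deflections. I will compare the offsets before requesting any of those extra scans.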